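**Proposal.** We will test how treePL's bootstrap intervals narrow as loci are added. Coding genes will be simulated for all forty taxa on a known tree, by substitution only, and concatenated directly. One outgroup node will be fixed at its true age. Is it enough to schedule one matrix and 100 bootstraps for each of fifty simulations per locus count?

**Review.** A misdated calibration would ordinarily be the first objection, but yours is exact.

Resampling a single matrix does make me pause, because precision within one procedure says nothing about its alternatives. MRI estimates of axon radius can repeat closely under each of two formulas that disagree. With real reads, assembly, alignment and filtering can similarly move a date well beyond its interval, as every bootstrap inherits those decisions.

Here there are no such decisions to inherit. Nothing is assembled, every taxon has every gene, and without insertions or deletions the true alignment is known. The remaining variation between datasets is covered by your independent simulations.

Keep the schedule as written, with one matrix per simulation and its 100 dated bootstraps.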